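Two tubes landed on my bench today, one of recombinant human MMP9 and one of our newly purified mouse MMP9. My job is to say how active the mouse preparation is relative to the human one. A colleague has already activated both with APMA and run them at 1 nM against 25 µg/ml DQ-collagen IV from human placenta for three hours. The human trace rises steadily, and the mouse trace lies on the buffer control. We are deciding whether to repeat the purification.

I should not discard anything yet, because a good mouse preparation could give exactly this plate. Collagen IV is a textbook MMP9 substrate, but our reagent is human, and the two enzymes are only about 75% identical. Under these conditions, mouse MMP9 reportedly gives no detectable digestion even when it is active. What I need most is a substrate that both enzymes cut.

1. I will write down the species of each enzyme and substrate, treating every pairing as a separate assay to validate.
2. I will activate fresh full-length aliquots with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
3. I will follow cleavage of 25 µg/ml porcine DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme, alongside no-enzyme blanks. Those starting amounts do not imply a fourfold activity difference.
4. I will dilute each enzyme serially to find where its initial rate is proportional to concentration.
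5. Within that range, I will calculate (sample slope − blank slope) / enzyme concentration and report the comparison as activity on gelatin.
6. Using the same aliquots, I will repeat the collagen run at 1 nM enzyme and 25 µg/ml substrate for three hours at 37°C, exciting at 495 nm and reading at 515 nm.

If the mouse enzyme cuts gelatin but stays flat on a collagen lot that the human enzyme digests, the failure belongs to that pairing and gives us no reason to purify again. If it fails on gelatin too, I will investigate activation and protein quality.

The collagen repeat is worthwhile because the evidence for the mouse negative is thin, with no stated detection limit. Even if I confirm it, I will not know whether the cause is a species mismatch or weaker cleavage of collagen IV in general.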